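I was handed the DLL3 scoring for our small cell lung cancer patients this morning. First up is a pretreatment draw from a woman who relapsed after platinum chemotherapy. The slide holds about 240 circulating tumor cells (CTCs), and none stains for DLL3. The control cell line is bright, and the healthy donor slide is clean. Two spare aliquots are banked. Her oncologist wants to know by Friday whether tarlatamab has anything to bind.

Before answering, I need to know what our antibody sees. Its datasheet says the cytoplasmic tail, whereas tarlatamab binds outside the cell. Altered splicing could change the tail and spare the drug's site, so she could stain negative and still respond. The evidence for this is thin, but my control line says nothing about her splicing, and scoring more cells would only repeat the blind spot.

I will stain one spare aliquot with a validated extracellular antibody, without permeabilizing. From the other, I will amplify and sequence the transcript's tail-encoding region beside the positive line, since total counts cannot separate isoforms.

Surface staining with an altered tail would support a false negative. Two negative stains with little transcript would support low expression in these cells. This scheme is not clinically validated, and I should say so.

For now I will write, "DLL3 cytoplasmic epitope not detected. Extracellular domain not assessed, so tarlatamab binding is undetermined." I will add that low scores are unfavorable on average, but this stain alone should not exclude her.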